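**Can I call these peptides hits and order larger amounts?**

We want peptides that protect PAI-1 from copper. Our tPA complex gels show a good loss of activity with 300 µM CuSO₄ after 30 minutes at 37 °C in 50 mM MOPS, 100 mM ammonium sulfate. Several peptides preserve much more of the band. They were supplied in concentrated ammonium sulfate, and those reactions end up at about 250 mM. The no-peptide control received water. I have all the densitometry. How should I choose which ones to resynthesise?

**Best answer**

Hold off on ordering, because the ammonium sulfate alone could explain your hits. It stabilises PAI-1 and suppresses its response to copper. The dose that halves activity in half an hour climbs from roughly 150 µM at 100 mM salt to more than 1000 µM at 250 mM. Your peptide tubes therefore faced a much weaker challenge than your control, and reanalysing those bands cannot separate the two effects.

Repeat the comparison with every reaction at 100 mM:

1. Desalt the peptides, or account for their salt in the final mixture. Give the controls the same vehicle.
2. Store PAI-1 cold in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. High salt is useful at this stage because it limits latency.
3. At the last moment, bring it to 4 µM in 50 mM MOPS and 100 mM ammonium sulfate. With desalted peptides, use 30 µL of 10 µM protein plus 45 µL of 17 mM MOPS containing the additions. Correct the copper solutions to pH 7.4 in advance.
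4. First run zero and 5–1000 µM copper without peptide for 30 minutes at 37 °C. Follow with equimolar tPA and non-reducing SDS-PAGE.
5. Subtract background and divide each complex band by the equally incubated copper-free band. Interpolate your target, such as 20% remaining, against log copper. Confirm that dose after the full cold hold at your working protein concentration.
6. Test each peptide with and without that dose, keeping the timing fixed, and rank by the ratio of the two bands.
7. For the leaders, measure half-lives with and without copper to distinguish copper protection from general stabilisation.

The midpoints I gave rest on limited data, so also run the peptide-free titration at 250 mM. That will show how much protection salt alone provides in your hands. Resynthesise only the peptides that still protect at 100 mM.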